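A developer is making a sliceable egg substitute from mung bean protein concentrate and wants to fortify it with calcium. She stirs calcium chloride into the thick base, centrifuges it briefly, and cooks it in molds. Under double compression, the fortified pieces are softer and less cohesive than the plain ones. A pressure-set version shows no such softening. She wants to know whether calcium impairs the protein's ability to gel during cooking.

**Question 1. Why can't the compression results settle this?**

Hardness depends on flaws as well as on the network. Calcium may weakly gel the raw base, holding bubbles despite centrifugation. Cooking merges bubbles into voids, while pressure shrinks them, so air could produce her pattern.

**Question 2. What should she measure, and how should she interpret it?**

She should photograph cut sections of every version and measure the storage modulus, G′, which voids generally affect less than fracture. She should use a roughened plate at 1 rad/s, within the linear range found by a strain sweep. Unchanged G′ with larger voids points to defects in the softer pieces. Reduced G′ without visible voids makes a weaker network plausible.

**Question 3. Would finding voids prove the cause?**

No, because coarse aggregation may also soften gels. The explanation rests on visual evidence in pea, lentil and faba bean concentrates and needs checking in mung bean. A reasonable but unvalidated test is to degas first, remix gently, fold in calcium, and see whether voids diminish and hardness returns.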